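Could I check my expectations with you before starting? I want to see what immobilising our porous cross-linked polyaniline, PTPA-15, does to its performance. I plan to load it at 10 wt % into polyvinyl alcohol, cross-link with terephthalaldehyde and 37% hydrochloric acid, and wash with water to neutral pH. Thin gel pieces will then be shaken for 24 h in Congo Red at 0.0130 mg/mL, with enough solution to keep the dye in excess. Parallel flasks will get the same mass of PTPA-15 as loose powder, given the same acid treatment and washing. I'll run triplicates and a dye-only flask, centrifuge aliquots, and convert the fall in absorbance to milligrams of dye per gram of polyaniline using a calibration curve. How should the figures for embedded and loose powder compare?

Your embedded figure will overstate what the polyaniline takes up, and it may well beat the powder even if immobilisation does nothing useful.

My first thought is that embedding should lower uptake, since PVA can block pores and slow diffusion. But would the gel remove dye too? Congo Red is a direct dye that binds hydroxyl-rich polymers, including PVA, and cross-linking leaves plenty of hydroxyls. At 10 wt %, each gram of PTPA-15 brings about nine grams of matrix. If that bound just 5 mg/g, as a rough illustration, you'd credit the polyaniline with an extra 45 mg/g. With dye in excess, both components can keep binding, so this could hide a real loss or look like an improvement. Neither the dye-only flask nor the acid-treated powder would reveal it.

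I'd add triplicate PVA-only gels with the same matrix mass, thickness, cross-linking and washing. Subtract their uptake, at a similar final dye concentration, before dividing by polyaniline mass. I'd expect that corrected figure to be similar to or below the powder's.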